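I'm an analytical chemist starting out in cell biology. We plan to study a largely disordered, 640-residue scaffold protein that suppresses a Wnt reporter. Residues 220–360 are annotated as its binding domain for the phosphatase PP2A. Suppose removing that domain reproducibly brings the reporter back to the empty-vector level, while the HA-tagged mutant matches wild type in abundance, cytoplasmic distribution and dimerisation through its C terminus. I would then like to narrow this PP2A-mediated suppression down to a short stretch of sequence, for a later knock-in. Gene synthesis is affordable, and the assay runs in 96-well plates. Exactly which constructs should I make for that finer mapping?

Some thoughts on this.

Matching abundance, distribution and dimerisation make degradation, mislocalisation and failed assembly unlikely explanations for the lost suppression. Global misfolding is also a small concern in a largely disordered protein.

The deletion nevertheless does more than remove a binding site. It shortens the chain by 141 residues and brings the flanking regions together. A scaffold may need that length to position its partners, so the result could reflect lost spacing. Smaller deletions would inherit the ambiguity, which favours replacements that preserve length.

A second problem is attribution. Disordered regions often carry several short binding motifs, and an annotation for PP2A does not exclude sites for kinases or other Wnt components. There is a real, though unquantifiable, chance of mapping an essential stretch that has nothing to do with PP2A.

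Both problems expose an unnoticed assumption, that narrowing down means looking inside 220 to 360. Does it? If joining the flanks can stop them working, a large deletion could abolish an activity that resides in an intact neighbour. Normal abundance and C-terminal dimerisation would not reveal this, and a scan confined to the domain could send the knock-in to the wrong place.

Because the protein is largely disordered, pieces of it have a fair chance of working alone, which would be less true of a compact fold. Make HA-tagged fragments ending at 219, 360 and 420, and others running from 160, 220 and 361 to the C terminus. Add 160 to 420 and the domain alone. Any active fragment lacking the domain shows that it is not essential.

Alongside these, make thirteen consecutive deletions of about twenty residues covering 160 to 420 without gaps, so that both flanks are tested. Pair each with an unrelated replacement of equal length. Where the deletion fails but its replacement suppresses, that block is probably a spacer. Compare all with wild type and empty vector on the same plate.

Choose for the knock-in a block whose sequence is required in the full protein and which lies within the smallest active fragment. If it falls in a flank, the attribution to PP2A needs reopening.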